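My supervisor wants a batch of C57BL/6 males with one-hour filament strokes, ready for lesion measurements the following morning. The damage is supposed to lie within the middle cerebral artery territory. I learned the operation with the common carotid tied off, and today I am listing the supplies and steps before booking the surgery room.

I need to drop that carotid tie. Many mice of this strain depend on carotid blood for the posterior cerebral artery, and losing it can approximately double the infarct by adding hippocampus and thalamus.

Instead, I will work through the external carotid stump with the common carotid flowing. I will tie the pterygopalatine artery until reperfusion to restrict collaterals, and order 1.5 mm coatings, since longer ones can obstruct the posterior artery anyway.

This has not worked equally well everywhere, so I will check the back of each practice brain for infarction.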